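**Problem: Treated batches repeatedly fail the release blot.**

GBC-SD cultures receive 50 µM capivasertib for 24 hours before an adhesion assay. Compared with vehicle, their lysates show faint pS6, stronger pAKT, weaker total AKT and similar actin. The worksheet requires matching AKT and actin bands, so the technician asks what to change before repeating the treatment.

**Action:** Change the worksheet. Sustained ATP-competitive inhibition can lower AKT protein, so demanding a matching band rejects good batches. Judge loading by actin, normalize each band to it, and divide by the corresponding vehicle value. Pass evenly loaded batches with reduced pS6, confirmed by pPRAS40 or pGSK3β. Permit a drop in total AKT without making it compulsory. Before collecting adhesion data, use about three independent pilots to check viability, fix cutoffs and establish the direction of pAKT, which usually rises but can fall in some settings.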